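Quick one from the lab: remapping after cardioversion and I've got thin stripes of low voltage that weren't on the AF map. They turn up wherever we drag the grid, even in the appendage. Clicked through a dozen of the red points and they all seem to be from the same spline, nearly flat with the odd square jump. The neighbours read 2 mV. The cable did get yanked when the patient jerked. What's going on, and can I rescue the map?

Your best bet is a broken conductor or loose connection serving that spline, caused by the yank. A nearly flat signal with square jumps is typical of an intermittent open circuit, and dragging that channel paints stripes of false scar. The map should be recoverable.

1. Confirm it by holding the grid against healthy tissue and rotating it. If the same spline stays flat beside 2 mV neighbours, it's hardware. Note which electrodes are affected.
2. Reseat the connections at the catheter and amplifier, checking for bent pins or fluid. Gently flex the cable while watching the signals, since provoking the jumps helps locate the break.
3. If it persists, swap the cable. If that fails, the catheter is the next suspect, followed by the amplifier input, which you can test with another port if available. Replace a visibly damaged catheter. Otherwise, you can usually disable the affected electrodes and finish on the remaining splines.
4. Save a copy of the map, then exclude everything collected from those electrodes since the cardioversion. Select by electrode and time rather than voltage, because the jumps can also register as healthy amplitudes. Include any across-spline bipoles and omnipolar signals that use them.
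5. Recompute the map and fill the gaps with working electrodes, keeping your usual interpolation distance and cutoff, typically 0.5 mV in sinus rhythm. The stripes should disappear, and the appendage is a good place to check.

If you can't filter by electrode, ask the mapping specialist whether the recorded segments can be replayed with those channels off. Failing that, a fresh voltage map on the existing geometry usually takes about ten minutes.

Before collecting more, check the geometry against a couple of vein ostia, as the jerk may also have shifted the map. If they no longer line up, rebuild it. Recheck any remaining red patch with a good spline before using it to guide ablation.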